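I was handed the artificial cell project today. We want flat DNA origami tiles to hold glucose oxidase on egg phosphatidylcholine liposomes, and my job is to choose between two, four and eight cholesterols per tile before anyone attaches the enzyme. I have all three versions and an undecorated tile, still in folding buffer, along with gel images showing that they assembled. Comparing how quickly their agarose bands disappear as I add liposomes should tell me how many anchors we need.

What else could make a band disappear? The folding buffer contains magnesium, which can bridge DNA to the headgroups and flatter a weak design. I could add NaCl, but it would disperse in the wells, and our magnesium running buffer could bring the sticking back. So I need magnesium out of the tiles, liposomes, agarose and tank.

I will wash the tiles five times on a 100 kDa filter into 50 mM HEPES, 500 mM NaCl, pH 7.6, and make liposomes in that buffer. The sodium should preserve folding, which I will check by atomic force microscopy.

Next I will incubate 3 nM tiles with 0–500 µM lipid, initially for an hour. The gel will be 1.5% agarose in plain 0.5× TAE, run in ice water at 65 V for 90 minutes. My bound fraction is one minus the ratio of free-band intensity with lipid to that without.

Other labs have had mixed results, and egg lipid needs its own check. I will rank the designs only if undecorated tiles stay unshifted at 500 µM and anchored tiles give defined bands that shift progressively.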